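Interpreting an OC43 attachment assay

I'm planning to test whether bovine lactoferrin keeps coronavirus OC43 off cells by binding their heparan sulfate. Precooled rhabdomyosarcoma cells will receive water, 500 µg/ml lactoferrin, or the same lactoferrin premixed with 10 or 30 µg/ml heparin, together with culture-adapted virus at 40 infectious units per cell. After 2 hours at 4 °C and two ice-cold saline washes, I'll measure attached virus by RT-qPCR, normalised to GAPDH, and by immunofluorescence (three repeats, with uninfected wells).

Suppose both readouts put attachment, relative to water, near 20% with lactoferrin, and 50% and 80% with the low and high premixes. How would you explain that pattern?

A lactoferrin molecule in the premix first meets heparin, which covers its cationic surface. Roughly 6 µM protein faces 0.7 or 2 µM heparin, assuming 15 kDa chains. Each chain can hold several proteins, so partial and then near-complete capture is plausible. On the cells, molecules still free occupy heparan sulfate. Two hours at 4 °C permit binding with little uptake, and cold washes leave attached virions at the surface for measurement.

A culture-adapted virion could itself encounter heparin and bind it. However, much of that heparin is already occupied, and a soluble decoy should lower attachment. It could contribute to the remaining 20% deficit, but is unlikely to create the rise from 20% to 80%. Heparin-only wells would size that contribution.

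Lactoferrin might alternatively use the same cationic surface to bind virions or another cell ligand. Rescue cannot exclude this, although its established affinity for heparan sulfate favours the simpler reading.

The pattern is best explained by lactoferrin blocking about 80% of attachment, with heparin sequestering it and relieving roughly 38% and 75% of that block. This supports competition for cellular heparan sulfate, without alone proving the binding site.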